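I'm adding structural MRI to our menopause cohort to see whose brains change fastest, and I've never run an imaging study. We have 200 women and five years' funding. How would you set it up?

I'd scan everyone three times on one 3T scanner, with the first and last visits as far apart as funding allows, roughly years 0, 2 and 4. Midlife brain volume changes by only a few tenths of a percent a year, similar to or smaller than the error of one scan, so ranking individuals needs long intervals and repeated measurements. Recruit an MRI physicist and an experienced analyst now, and aim to finish baselines in year one.

Book 30 minutes for two 1 mm T1-weighted MPRAGE scans, repositioning between them, and a 3D FLAIR for white matter lesions. The ADNI protocol is a good starting point. If the centre offers very fast T1s, four of those are worth piloting. Rescan about 20 women within two weeks of baseline to learn how much apparent change is noise. At an illustrative 600 an hour, 600 visits cost 180,000 before staff and analysis. If that is too much, drop the middle visit before shortening the span, though you lose sight of whether change accelerates.

Freeze the protocol, head coil and reconstruction settings, ask about planned upgrades, and scan a subset before and after any unavoidable change. Keep each woman's time of day consistent, and check for motion while she is still there to repeat the scan. Archive the DICOMs and use one version of FreeSurfer's longitudinal pipeline. Choose a few outcomes in advance, such as whole-brain volume, hippocampal volume and mean cortical thickness, and estimate rates with mixed models. Mean thickness will probably rank women's rates little better than a typical region, because averaging shrinks true differences along with the noise. The best measures vary between datasets, so have your analyst compare each one's rescan error with its spread of rates in a few similar cohorts with long follow-up. Expect firmer answers about what predicts faster change than about any one woman.

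At every visit, record menopausal stage using STRAW+10, hormone therapy, cycle day and blood pressure. You need women of similar ages at different stages to separate menopause from ageing. Allow for about 20% dropout, and start the ethics amendment early, including safety screening and a radiologist's review of incidental findings.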